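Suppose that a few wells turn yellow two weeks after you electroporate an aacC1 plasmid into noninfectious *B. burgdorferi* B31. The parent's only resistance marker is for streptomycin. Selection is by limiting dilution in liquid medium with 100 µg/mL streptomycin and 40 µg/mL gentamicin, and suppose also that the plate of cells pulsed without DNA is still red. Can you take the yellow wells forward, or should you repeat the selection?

**What to consider.** Growth under gentamicin can mislead when the parent carries the PflgB-aphI kanamycin cassette. Noninfectious B31 with that cassette on a shuttle vector grows in liquid at 40 µg/mL and needs about 80 for inhibition, in all likelihood because of the cassette. Such a parent calls for a gentamicin titration before transformation, followed by a try at a higher dose if it grows at 40.

**What applies here.** Your parent has only a streptomycin marker. B31 marked in this way is inhibited by about 20 µg/mL gentamicin in liquid, so the standard 40 stops it. The red control plate agrees with that. The yellow wells are ordinary transformant candidates, and they need only the usual workup.

**What to do.**

1. Examine each yellow well by dark-field microscopy. Look for motile spirochetes and make sure that no other microbes are present, since contaminants can also acidify the medium.
2. Examine several control wells in the same way, and keep that plate incubating for as long as the selection plates. It is your routine check on the drug and medium.
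3. Choose several positive wells from a dilution at which most wells are empty. These are the ones most likely to have started from a single transformant.
4. Expand them in fresh medium containing 100 µg/mL streptomycin and 40 µg/mL gentamicin, which maintains selection for both markers.
5. Test each culture for aacC1 by PCR. Use the plasmid as the positive control, and use the parent and a reaction without template as negative controls.
6. Freeze stocks of the confirmed clones at an early passage, and record the selection conditions with them.

**Decision.** There is no need to repeat the selection, run a dose series or change markers. Keep gentamicin at 40 µg/mL and take the PCR-positive clones forward.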